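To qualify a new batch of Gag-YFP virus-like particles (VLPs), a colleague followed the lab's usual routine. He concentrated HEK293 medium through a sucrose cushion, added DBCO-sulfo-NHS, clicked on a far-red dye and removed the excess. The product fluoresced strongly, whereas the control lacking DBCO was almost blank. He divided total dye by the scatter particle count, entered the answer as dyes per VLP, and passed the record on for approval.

Hold approval until he has tested whether extracellular vesicles alone could produce this fluorescence. His blank shows that attachment needs DBCO, but it cannot show which particles reacted. The cushion also collects vesicles, and a common cellular origin does not make them equally reactive. A vesicle minority can carry almost the entire signal while well over nine-tenths of VLPs appear unlabelled.

He should add a YFP tracking count and calculate the vesicle share, f = 1 − YFP count/scatter count. Next he needs E, the dyes per vesicle from mock-transfected cells with the same culture history, labelled under identical conditions at the batch's vesicle concentration. His blank-corrected average, M, then gives (M − fE)/(1 − f) dyes per VLP, with replicate errors carried through.

Because mock vesicles may differ from co-produced ones, he should also image the batch and record the fraction of YFP spots with a far-red peak within about 200 nm. Dim VLPs can escape detection, so he should compare brightness too. If both checks implicate vesicles, he should use those as the carrier or explore genetic display.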